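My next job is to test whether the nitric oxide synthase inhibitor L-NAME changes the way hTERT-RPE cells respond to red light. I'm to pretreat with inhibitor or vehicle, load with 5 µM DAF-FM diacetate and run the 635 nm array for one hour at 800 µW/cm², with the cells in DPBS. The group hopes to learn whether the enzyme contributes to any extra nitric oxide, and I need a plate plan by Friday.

I can only test inhibition if the vehicle wells have a rise to inhibit, and that depends on what I feed them. With 8 mM pyruvate, I can expect about 15% more fluorescence straight after illumination. With no substrate, there is no detectable response. With 8 mM succinate, the signal is about 20% down an hour later. In bare DPBS, I could get two flat results and wrongly decide that the enzyme plays no part.

So my starting buffer is DPBS with 8 mM sodium pyruvate. Someone may prefer glucose, but how it compares is unknown, so it would have to earn its place in a pilot.

First, I'll put pyruvate, no substrate and glucose on one plate, each with lit and foil-covered wells. Each also gets lit and covered wells without cells, using free DAF-FM because no esterases will be there to activate the diacetate.

Second, I'll read at the end of exposure and one hour on. Covered replicates should agree closely, and the light effect should stand outside their spread in raw units. Percentages alone could fool me, since unfed cells start at around a third of the pyruvate signal.

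Third, I'll choose the buffer. Glucose is acceptable if it gives a rise that needs cells. If only pyruvate does, I use pyruvate. If none does, I check loading and light dose. A similar shift without cells would send me straight to another NO assay.

Fourth, I'll run vehicle and L-NAME, each lit and covered, in that one buffer. I'll compare their lit-minus-covered differences, so that a lower inhibitor baseline isn't mistaken for a lost response.

The fuel effect could involve respiration, though cell health or the dye might equally be responsible. I'll plan around pyruvate and credit the enzyme only if L-NAME shrinks the rise and an independent NO measurement agrees.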